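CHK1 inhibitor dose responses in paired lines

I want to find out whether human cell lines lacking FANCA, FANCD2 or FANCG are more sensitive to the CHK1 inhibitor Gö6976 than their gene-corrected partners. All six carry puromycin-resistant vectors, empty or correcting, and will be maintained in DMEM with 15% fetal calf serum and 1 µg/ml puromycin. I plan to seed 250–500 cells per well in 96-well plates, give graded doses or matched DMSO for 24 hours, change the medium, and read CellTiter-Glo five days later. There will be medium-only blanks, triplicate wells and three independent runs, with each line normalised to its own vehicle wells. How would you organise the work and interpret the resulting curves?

Cells lacking the Fanconi pathway handle stalled replication forks poorly and should depend more heavily on CHK1. Comparing each line with its corrected partner tests this in a shared background, with puromycin exposure matched. A 24-hour treatment takes most cycling cells through S phase, and five days of recovery allows damage to appear as lost cell number.

Unequal growth could distort the comparison if vehicle wells became confluent or one partner divided much less. At a rough doubling time of one to one and a half days, 250–500 cells become about 4,000–32,000, so only the fastest, densest wells would approach confluence. Seeding faster lines at the lower density covers this. Normalising to each line's own vehicle removes differences in plating and baseline ATP, while slower growth of deficient cells would tend to understate their sensitivity.

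Gö6976 also inhibits other kinases, including conventional PKC isoforms. This does not affect whether the lines differ in sensitivity to the compound, although assigning the difference specifically to CHK1 would take knockdown or an unrelated inhibitor. The response might also differ in an intact animal, but the question concerns these human lines, and rescue across three separate pairs would make a peculiarity of one culture unlikely.

The plan can proceed as written. Each pair should share a plate and a dilution series of eight to ten doses, spanning roughly 10 nM to 10 µM at constant DMSO, with outer wells filled with medium. After blank subtraction and vehicle normalisation, curves should be fitted for each run and summarised as the corrected-to-deficient IC50 ratio, or by area under the curve if inhibition does not reach 50%. The likeliest result is a leftward shift in the deficient lines, indicating hypersensitivity caused by loss of the Fanconi pathway. A shift in only one pair would suggest a gene-specific or background-specific effect, and overlapping curves would indicate no differential sensitivity under this schedule.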